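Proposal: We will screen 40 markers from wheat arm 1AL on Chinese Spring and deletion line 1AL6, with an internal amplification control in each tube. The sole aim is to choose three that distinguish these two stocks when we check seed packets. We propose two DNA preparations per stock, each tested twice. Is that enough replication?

Review: Repeats cannot expose a quirk built into a reference stock, because every repeat shares it. Standard yeast, for instance, has a faulty regulator that raises free heme, so a sensor baseline taken from it makes healthy strains look depleted. Likewise, 1AL6 retains some markers from beyond 0.61 despite its nominal 0.56 break, and anyone binning with it could call them proximal.

Some of your markers may well be retained, but you infer no positions. A marker that amplifies in both stocks is useless to you wherever it lies, and one missing only from 1AL6 does the job. The replication is adequate. Choose three that consistently amplify in Chinese Spring and fail in 1AL6 while the internal control works.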